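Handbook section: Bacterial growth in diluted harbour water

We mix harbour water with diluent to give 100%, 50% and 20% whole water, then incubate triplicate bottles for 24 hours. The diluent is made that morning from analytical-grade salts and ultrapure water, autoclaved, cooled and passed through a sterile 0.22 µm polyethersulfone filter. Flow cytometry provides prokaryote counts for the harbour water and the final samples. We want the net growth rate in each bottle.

These counts arise from a known volume of natural water, whatever the diluent contributes, and a day of growth and loss. When diluent is filtered natural seawater, it commonly contributes about a tenth of its original prokaryotes, because small cells cross the membrane. Ours is made from salts and ultrapure water, so it has no marine community to pass through. The ordinary calculation applies.

1. Match the diluent to the harbour's salinity and temperature, because a sudden change can stress cells.
2. Mix the harbour water gently before dispensing it, so that every bottle receives the same community.
3. Calculate N₀ = N × D, where N is harbour abundance and D is the whole-water fraction. Add no carryover term, because the harbour water supplies all the cells.
4. Calculate net growth as ln(Nₜ/N₀)/t, using the final count Nₜ and time in days, so that bottles with different starting densities can be compared.
5. Report the mean and spread of each triplicate with the diluent recipe, because artificial seawater also dilutes natural nutrients.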